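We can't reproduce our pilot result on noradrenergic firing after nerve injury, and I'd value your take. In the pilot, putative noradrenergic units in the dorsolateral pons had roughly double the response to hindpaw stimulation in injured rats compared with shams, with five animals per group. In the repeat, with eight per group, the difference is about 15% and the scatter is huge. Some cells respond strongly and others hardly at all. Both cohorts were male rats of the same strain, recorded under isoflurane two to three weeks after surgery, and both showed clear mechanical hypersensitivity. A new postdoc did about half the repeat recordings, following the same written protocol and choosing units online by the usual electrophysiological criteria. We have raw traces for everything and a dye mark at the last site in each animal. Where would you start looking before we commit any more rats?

I'd start with which cells were sampled. The dorsolateral pons contains locus coeruleus, subcoeruleus, A7 and non-noradrenergic neighbours, and two people can select quite different populations using the same criteria.

First plot each animal's responses by operator and group. If the original operator still sees a doubling, suspect selection or technique. Then check these in order:

- Cell selection may have shifted. Reconstruct sites from the dye marks and logged depths, then reclassify both cohorts blind. Width and notches can mislead, so also try dividing each averaged spike's onset-to-trough time by its first phase duration. Noradrenergic candidates tend to have a disproportionately late trough, but the ratio is only suggestive, so look for a gap in your values and check against location and slow, regular firing. Ask whether both people required a pinch response, since that selects on your outcome.
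- Anaesthetic depth may differ, which strongly affects sensory responses. Compare isoflurane levels, breathing and baseline firing, and standardise depth next time, ideally with EEG.
- Stimulation may vary in force, interval or position relative to the injured territory. Have both people demonstrate, and use a calibrated stimulator.
- The pilot may have overestimated the effect, which is easy with five rats per group. Drop each animal in turn and compare confidence intervals between cohorts, using animal means or a mixed model.

If nothing separates the datasets, plan around a smaller effect and the repeat's variance. Balance injured and sham rats across blinded operators, and label a subset of cells juxtacellularly for tyrosine hydroxylase staining before committing to a full cohort.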